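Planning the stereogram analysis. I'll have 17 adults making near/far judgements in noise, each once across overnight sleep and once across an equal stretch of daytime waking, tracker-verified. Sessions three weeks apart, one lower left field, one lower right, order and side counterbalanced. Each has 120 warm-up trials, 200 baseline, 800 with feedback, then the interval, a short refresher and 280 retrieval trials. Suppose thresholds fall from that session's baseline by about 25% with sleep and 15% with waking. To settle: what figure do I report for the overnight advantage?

Each of your percentages runs from a baseline taken before the 800 feedback trials, so it includes learning during training and the refresher as well as any change over the interval. That stops you calling the whole 25% an overnight gain, but both conditions get the same practice, so the shared part drops out of the comparison. Training gains would have to differ by about ten points to explain your result, and comparing end-of-training thresholds will show whether they do.

Learning could also transfer from the first session to the second, leaving less room to improve. However, you change hemifield, take a fresh baseline and counterbalance order. Transfer should mainly add scatter, and the one unmatched person among 17 will contribute little bias.

Time of day is less easily removed, because the sleep condition runs from evening to morning and the waking condition runs the other way. Morning thresholds about 6% lower than evening ones could produce the whole gap. I wouldn't assume that in rested, warmed-up observers, and your morning and evening baselines give you a direct check.

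I would report an overnight advantage of about 10 percentage points of baseline threshold, 25% against 15%, with a confidence interval from the 17 paired differences. If you analyse log thresholds, the equivalent is 0.75/0.85, or about 0.88, meaning baseline-normalised thresholds roughly 12% lower after sleep. Describe it as the advantage of a night containing sleep over an equal period of daytime waking.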